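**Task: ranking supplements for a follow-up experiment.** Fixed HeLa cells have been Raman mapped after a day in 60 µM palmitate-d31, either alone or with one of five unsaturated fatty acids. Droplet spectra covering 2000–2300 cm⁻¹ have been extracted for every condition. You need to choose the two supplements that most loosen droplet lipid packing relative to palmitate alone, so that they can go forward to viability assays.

**Action:** Calibrate with dried phospholipid mixtures spanning DOPC/DPPC-d62 ratios of 0–8. Fit each droplet to the interpolated series plus background and a linear baseline, then rank supplements by the increase in fitted ratio.

**Reason:** Every effect is measured from the palmitate-only control, whose ordered droplets typically resemble almost pure DPPC-d62. Palmitic acid-d31/oleic acid standards can miss that band throughout their range, distorting your starting point.

**Check:** Controls peaking below pure DPPC-d62 are out of range, so changes from them are probably understated. Treat small differences at high ratios as ties.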